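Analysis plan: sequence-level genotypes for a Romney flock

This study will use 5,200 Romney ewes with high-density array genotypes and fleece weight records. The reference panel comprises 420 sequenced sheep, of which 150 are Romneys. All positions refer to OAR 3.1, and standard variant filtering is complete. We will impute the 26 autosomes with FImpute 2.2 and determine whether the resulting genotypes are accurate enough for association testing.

Filtered variants will not be submitted wholesale, because short regions combining dense sequence variation with sparse array coverage can abort a chromosome. We will first count both in non-overlapping 1-Mb windows and flag departures from chromosome medians, there being no validated threshold.

Chromosome 10 at 70–74 Mb will be removed from the reference, targets and map, and markers renumbered. Evidence for this failure is limited, so we will check the interval against our own counts. Any other aborted chromosome will be rerun without its most extreme flagged block before memory is investigated.

The major histocompatibility complex (chromosome 20, about 25–28 Mb) will be retained but flagged, since it is expected to run yet impute poorly. Chromosome ends and weak regions on chromosomes 4, 7, 14 and 21 will be treated likewise.

Sequenced Romneys will undergo five-fold cross-validation, with each fold masked to array density and excluded from the reference. Correlations will be plotted by window, as chromosome means conceal local failures. Associations in windows below about 0.7 will be considered unreliable, and removed intervals declared untested.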